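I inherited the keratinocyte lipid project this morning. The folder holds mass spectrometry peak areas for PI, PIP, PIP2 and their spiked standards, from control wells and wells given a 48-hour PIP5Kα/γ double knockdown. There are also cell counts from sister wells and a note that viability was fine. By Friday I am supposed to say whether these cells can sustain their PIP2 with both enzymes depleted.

Normally I would divide everything by PI, but that fails if the knockdown lowers PI, which it can do even in healthy cells. If PI and PIP2 both lost a third, I would see beautifully steady PIP2, and unchanged PIP would seem up by half. I would wrongly call that compensation.

I don't know whether keratinocytes respond this way, since the evidence is thin. So my first plot will be PI over its own standard, pairing identically seeded wells by experiment, with the counts alongside. PI stays as my denominator only if its confidence interval rules out a shift that would change my answer.

Failing that, I will use standard-corrected lipid per cell, which could be much noisier. I need about 16 × (CV/d)² wells per group for 80% power. If the controls' coefficient of variation (CV) is 0.25 and the loss I care about (d) is 0.20, that means 25 wells.

If the data fall short, Friday's answer is "undetermined". I will then propose half-hour dose series with two pan-PIP5K inhibitors, checking PI there too.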